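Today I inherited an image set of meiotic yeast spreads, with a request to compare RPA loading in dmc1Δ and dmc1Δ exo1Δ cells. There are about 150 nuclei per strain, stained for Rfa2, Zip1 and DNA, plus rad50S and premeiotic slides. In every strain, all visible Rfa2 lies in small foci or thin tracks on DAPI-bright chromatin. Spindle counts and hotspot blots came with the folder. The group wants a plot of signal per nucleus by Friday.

Can I simply sum Rfa2 over each nucleus? That goes wrong when spreads contain large RPA clumps in DAPI-poor regions. Those can form without resection and are more frequent when Red1 is scarce, so they can distort a strain comparison. Here the staining is confined to foci and tracks on chromatin in every strain, including rad50S. There are no clumps to remove, and ordinary integrated intensity will do.

First, I'll confirm from the image files that exposure settings match and that the tracks aren't saturated.

Next, I'll hide the strain labels and pick intact, nonoverlapping, Zip1-positive nuclei from matched time points. The spindle counts will tell me whether the cultures were still in prophase.

Then I'll draw one outline around each spread and measure background in an empty patch nearby. My value for each nucleus will be its summed Rfa2 intensity minus its area times the background per pixel.

I'll measure the control slides with the same outlining and subtraction. Premeiotic nuclei will give me a baseline, and rad50S nuclei will show how much staining accompanies breaks that haven't been resected.

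After restoring the labels, I'll plot every nucleus and mark the median for each culture. Any statistical comparison will use independent cultures as replicates, because nuclei from one flask share their history.

Last, I'll put the plot beside the hotspot blots. RPA per nucleus depends on how many breaks there are as well as how far each is resected, so anything I say about tract length will come from the blots, with break levels assessed separately.

The figure for Friday will show background-subtracted Rfa2 intensity per nucleus, just as requested. I can start outlining this afternoon.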